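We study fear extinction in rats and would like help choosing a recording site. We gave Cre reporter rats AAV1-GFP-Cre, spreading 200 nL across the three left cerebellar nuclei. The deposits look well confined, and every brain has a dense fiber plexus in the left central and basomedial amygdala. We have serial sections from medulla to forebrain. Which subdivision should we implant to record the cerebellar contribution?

Hold off on the implants, because that plexus matches parabrachial output. The parabrachial nucleus wraps around the superior cerebellar peduncle, which probably carries virus away from deposits that look confined. The evidence is qualitative and comes from mice, so check your own tissue.

1. Image the left parabrachial nucleus from end to end, including the external lateral subnucleus.
2. Hold the exposure fixed and compare nuclear GFP there with the deposit and ventrolateral thalamus. Nuclei about as bright as the deposit probably took up virus directly. Faint ones may have received it across a synapse.
3. Set aside rats with substantial infection or strongly labeled parabrachial pathways. Your dense plexus probably disqualifies this cohort, and its consistency could simply reflect a repeated leak.
4. Repeat with less virus, placed dorsally in one nucleus, accepting that you may miss real targets. No volume is known to be safe, so inspect these brains too.
5. Put a retrograde tracer in the amygdala and look for cerebellar nuclear somata.

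Until that confirms a projection, leave the origin of the fibers open.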